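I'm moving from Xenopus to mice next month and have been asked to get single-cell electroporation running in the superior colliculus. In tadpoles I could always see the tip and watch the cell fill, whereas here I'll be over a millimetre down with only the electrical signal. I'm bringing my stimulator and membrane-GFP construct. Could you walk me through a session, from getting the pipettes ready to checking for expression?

Use resistance in place of sight, and practise first in cortex with fluorescent dextran. Check that your construct has a mammalian promoter such as CAG and that you can monitor resistance and spikes through the pulsing pipette.

Pull long-shanked pipettes of about 4 to 12 MΩ. Fill them with filtered potassium gluconate internal containing 50 to 100 ng/µl endotoxin-free plasmid. Avoid the saline used in tadpoles, which in mouse cortex can give good contacts but no expression.

With the mouse anaesthetised, warm and given analgesia, open a craniotomy about 0.5 to 1 mm lateral and just anterior to lambda, avoiding the sinuses. Nick the dura and descend with roughly 150 mbar pressure. Brisk responses to contralateral flashes mark the colliculus, usually 1 to 1.5 mm down.

Drop to about 20 mbar and advance in 2 µm steps. When resistance climbs over consecutive steps to 8 to 10% above baseline, release the pressure without suction and listen for spikes. If the cell is silent, try single 2 to 5 ms pulses of 10 to 200 nA, moving on if it never fires. To electroporate, start with 50 pulses of 0.5 ms at 50 Hz and 10 V, pipette negative. Spiking that resumes suggests survival, whereas repeated permanent silence calls for less voltage. Withdraw slowly, space attempts 200 µm apart and change pipettes often, since many attempts won't label.

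Perfuse after three to seven days, or two weeks for long axons, and stain serial sections for GFP. Log your depths and make one DiI track nearby, which makes a lone cell much easier to find.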